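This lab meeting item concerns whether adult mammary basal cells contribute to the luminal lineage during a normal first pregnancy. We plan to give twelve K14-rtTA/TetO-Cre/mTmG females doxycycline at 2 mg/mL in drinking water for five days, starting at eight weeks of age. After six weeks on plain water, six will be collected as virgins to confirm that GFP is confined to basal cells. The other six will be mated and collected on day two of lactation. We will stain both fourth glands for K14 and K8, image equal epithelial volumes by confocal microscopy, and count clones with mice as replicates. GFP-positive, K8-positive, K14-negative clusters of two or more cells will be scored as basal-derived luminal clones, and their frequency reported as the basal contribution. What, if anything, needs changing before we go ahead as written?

I expect adult basal cells to remain essentially basal through pregnancy, so I'm asking what could produce a GFP-positive luminal cluster without a lineage switch.

Lingering doxycycline could label luminal cells that turn on K14 during pregnancy, but six weeks is ample clearance for a drug with a half-life of hours. Luminal cells might instead be labeled during the pulse and later expand. The six virgins test for that after the same chase, and even single labeled luminal cells would violate their requirement that GFP be confined to basal cells.

Could thin myoepithelial processes wrapped around alveoli lend their membrane GFP to luminal neighbors? Confocal imaging with both keratins largely handles that, and membrane outlines distinguish two cells from one binucleate secretory cell. Equal epithelial volumes and mice as replicates are sensible, although the result is a clone frequency rather than a fraction of luminal tissue.

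What about recombination without doxycycline? TetO-Cre can leak, and mTmG permanently records even brief Cre expression. The virgins reveal leak in a resting gland, but cannot reveal leak arising during the hormonal changes and massive proliferation of pregnancy. A luminal cell that recombined then and divided once would meet the scoring rule exactly. Washout cannot prevent that, and nothing in the design measures it. I don't know that it happens in this colony, but when true events should be rare, a little leak could account for the entire reported contribution.

I would therefore make one addition: six females of the same genotype that never receive doxycycline, mated, collected and scored alongside the others. I would attribute luminal clones to basal cells only if they exceed that background and the virgins are clean. I'm fairly confident there will be little or no excess, and much less sure whether leak will be detectable.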